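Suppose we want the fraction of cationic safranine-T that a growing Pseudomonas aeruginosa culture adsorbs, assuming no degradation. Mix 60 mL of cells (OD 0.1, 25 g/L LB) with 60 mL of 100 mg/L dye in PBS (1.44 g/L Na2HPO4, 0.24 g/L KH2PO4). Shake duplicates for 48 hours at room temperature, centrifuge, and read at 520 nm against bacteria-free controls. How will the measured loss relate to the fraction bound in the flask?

The mixture starts at 50 mg/L dye. Centrifugation removes the cells and whatever dye they hold, so, with no degradation, the shortfall in the supernatant represents bound dye. The bacteria-free controls account for fading and sticking to the flask.

The pH could drift, because mixing leaves only about 6 mM phosphate, and Pseudomonas releases ammonia as it grows on LB. A rise to roughly pH 8 or a little above is plausible over 48 hours. To spoil the measurement, however, that rise would have to change the absorbance of the free dye or remove it without the cells. Safranine-T remains a soluble cation with essentially the same visible spectrum across this range. A higher pH might make the cell surfaces more negative and increase binding, but that extra dye really is bound in the flask, and so belongs in the quantity being measured.

Dilute the sample and control supernatants equally, about tenfold, to bring them into the linear range, and subtract the appropriate dye-free background. The fraction bound is then 1 − A(sample)/A(control), averaged over the duplicates. For example, corrected readings of 0.30 and 0.50 would mean 40% bound, or 2.4 mg of the 6 mg added.

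The measured fractional loss will therefore equal, within experimental error, the fraction bound to the biomass in the flask at 48 hours.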